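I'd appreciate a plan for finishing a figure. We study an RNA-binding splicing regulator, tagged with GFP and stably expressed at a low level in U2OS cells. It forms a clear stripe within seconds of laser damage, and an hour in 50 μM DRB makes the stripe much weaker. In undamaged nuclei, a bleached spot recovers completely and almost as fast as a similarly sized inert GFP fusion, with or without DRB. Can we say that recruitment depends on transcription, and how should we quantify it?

Stripe intensity reflects both the binding sites at the damage and the share of protein free to reach them. That complicates drug experiments when a factor is mostly engaged in splicing, because inhibition can release it and bring out a stripe. Your bleaching data show a protein that is already largely free and whose mobility DRB does not change. The straightforward reading therefore applies, and the weaker stripe supports transcription-dependent recruitment. You can finish with the usual vehicle comparison.

1. Keep the one-hour DRB treatment and match the solvent in the controls. Confirm reduced RNA synthesis by ethynyl uridine labeling in parallel dishes. Do not extend treatment to a day, when repair proteins may be depleted.

2. Make sure the damage is comparable. This is your most important control, since fewer lesions would also weaken the stripe. Fix laser power, track geometry and any sensitizer, alternate the conditions, and check an independent damage marker.

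3. Collect baseline frames, confirm that starting brightness is similar between groups, and resume imaging directly after the laser fires. Include cells with GFP alone, which should show no accumulation.

4. Correct all intensities for background, then obtain R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)]. Call recruitment where R exceeds one by more than the fluctuation in undamaged areas.

5. Show the full curves and compare a summary chosen in advance, such as peak R minus one. Repeat on separate days and treat those days as the replicates.

6. If time allows, wash out DRB and check that the stripe returns as transcription resumes, or use a second transcription inhibitor to address off-target effects.

If those controls hold, write that efficient recruitment of the tagged regulator requires ongoing transcription. Leave the binding partner open, because neither DRB sensitivity nor fast arrival identifies it as nascent RNA or an R-loop.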